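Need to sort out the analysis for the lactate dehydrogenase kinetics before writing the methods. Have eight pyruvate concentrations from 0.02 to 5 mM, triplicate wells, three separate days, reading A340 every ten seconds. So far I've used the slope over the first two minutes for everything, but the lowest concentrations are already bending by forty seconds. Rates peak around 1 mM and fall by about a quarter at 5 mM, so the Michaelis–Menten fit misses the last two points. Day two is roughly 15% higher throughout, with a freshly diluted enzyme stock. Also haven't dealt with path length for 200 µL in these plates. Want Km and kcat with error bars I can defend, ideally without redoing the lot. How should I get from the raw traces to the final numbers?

I can probably get this from the existing traces by re-extracting initial rates and fitting substrate inhibition, which is expected for LDH at high pyruvate.

The two-minute slopes underestimate the low-concentration rates and inflate Km. I'll use only the first 10% or so of consumption of the limiting substrate. Where that leaves too few points, I'll fit an exponential to the early curve and take its slope at the time of mixing, allowing for the delay before the first read. At 0.02 mM, the whole reaction is only about 0.07 absorbance units, so I'll check how much was missed. If most was gone already, I'll repeat just the lowest concentrations with fivefold less enzyme, plus 1 mM to link the runs.

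After subtracting the blank slope, I'll convert rates using 6,220 per M per cm for NADH. The path for 200 µL in a flat 96-well plate is roughly 0.55 to 0.6 cm, but I'll measure it by reading one NADH solution in the plate and in a 1 cm cuvette, both blanked. This affects kcat but not Km.

Next I'll average the triplicates and fit each day separately by nonlinear regression to v = Vmax × S / (Km + S + S²/Ki), checking the residuals and weighting if scatter grows with rate. Ki will be loosely defined with so few high points. For kcat, I'll divide Vmax by the active-site concentration, using the subunit mass of about 36 kDa.

Day two looks like a dilution difference, so it should shift Vmax and leave Km alone. It stays in, unscaled, because that's real uncertainty in kcat. I'll report the mean and SD of the three daily fits (n = 3), with a global fit sharing Km and Ki as the fallback if the daily fits are unstable. The methods will call these apparent constants and give the NADH concentration, pH and temperature.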